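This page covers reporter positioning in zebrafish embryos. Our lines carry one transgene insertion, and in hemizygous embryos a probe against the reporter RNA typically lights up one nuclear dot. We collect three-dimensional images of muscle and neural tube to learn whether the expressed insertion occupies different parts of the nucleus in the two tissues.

1. Treat each dot as an RNA location until checked, because transcripts can gather compactly away from their gene.
2. Develop the RNA probe with tyramide, which withstands denaturation, then denature and detect the insertion by DNA FISH in another colour.
3. Measure dot-to-insertion distances in 3D, since projections hide vertical gaps. Set the acceptable gap from your optical resolution.
4. Report the fraction coinciding for each tissue, because success in one does not validate another.
5. Take insertion coordinates from the DNA. Where many dots lie apart from it, RNA-only images cannot locate the transgene.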